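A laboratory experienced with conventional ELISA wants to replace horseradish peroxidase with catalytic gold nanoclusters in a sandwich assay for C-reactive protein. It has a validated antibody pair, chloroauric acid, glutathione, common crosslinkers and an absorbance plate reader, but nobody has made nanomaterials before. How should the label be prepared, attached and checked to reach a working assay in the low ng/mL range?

I would couple glutathione clusters to the detection antibody with EDC/sulfo-NHS. They are much weaker catalysts than HRP, so low ng/mL may take optimization.

1. Mix 2 mM chloroauric acid with 3 mM glutathione, avoiding metal spatulas. Add NaOH to about pH 10 (roughly 14 mM final), since clusters grown at the unadjusted pH of about 2 are far less active. Then stir at 70 °C for 24 hours. Judge batches by TMB rate rather than glow under UV. A red solution means larger particles.

2. Wash five times on a 3 kDa filter, since free glutathione suppresses color.

3. Confirm activity with 0.8 mM TMB in pH 4 acetate, testing 0.1 to 2 M peroxide against blanks. Keep the readout acidic, as activity falls at neutral pH. Commercial HRP substrate contains too little peroxide.

4. Activate clusters with 2 mM EDC and 5 mM sulfo-NHS in MES, pH 6, for 15 minutes. Exchange quickly into PBS and react about 20 clusters per antibody for two hours, without Tris, azide or BSA.

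5. Quench with Tris and wash on a 100 kDa filter. Check that the conjugate gives color in CRP-coated wells but not blocked ones.

6. Run the sandwich with 0.1 to 1,000 ng/mL CRP and 1 to 10 µg/mL conjugate alongside HRP. Read at 652 nm after 15 to 30 minutes, then check spike recovery in diluted serum.

If sensitivity falls short, enlarge the bound clusters with a gold enhancement reagent, or switch to the much more active platinum nanoparticles.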